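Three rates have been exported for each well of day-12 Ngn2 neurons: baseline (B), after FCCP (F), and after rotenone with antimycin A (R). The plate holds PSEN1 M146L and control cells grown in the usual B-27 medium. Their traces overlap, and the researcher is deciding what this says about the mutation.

Most people would calculate spare capacity, (F − R)/(B − R), and declare it unaffected. But F reflects whatever stress the cells experienced during culture, and the supplement's antioxidants probably reduce that stress. Equal ratios can therefore conceal unequal vulnerability.

To separate the two, grow both genotypes in B-27 minus antioxidants from day 5 as the main condition. Maturation matters too: a shortfall can emerge by day 12 with miR-9/9* and miR-124 co-induction, but allow until day 20 without it. Findings elsewhere are inconsistent, so check both dates against fully supplemented wells.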